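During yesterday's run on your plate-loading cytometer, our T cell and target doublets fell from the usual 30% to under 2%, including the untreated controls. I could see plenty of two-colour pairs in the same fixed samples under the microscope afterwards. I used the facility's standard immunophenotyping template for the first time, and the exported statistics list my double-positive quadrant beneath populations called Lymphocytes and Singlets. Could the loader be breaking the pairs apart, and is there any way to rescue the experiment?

The template is almost certainly gating your pairs out, so the experiment should be recoverable. Singlets excludes doublets by design, and Lymphocytes probably removes the larger targets and conjugates too.

- Reopen the original FCS files, which normally retain all events, and replace both gates with a generous debris exclusion.
- Plot T cell colour against target colour, and calculate double positives using your usual denominator.
- Check that untreated controls return to about 30%.

If a storage gate discarded events or the pairs are off scale, rerun the fixed samples with your old template. Loader shear is unlikely with fixed pairs, but if numbers stay low, compare one sample by plate and by tube, and reduce mixing if the tube gives more. Keep the samples cold and dark meanwhile.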